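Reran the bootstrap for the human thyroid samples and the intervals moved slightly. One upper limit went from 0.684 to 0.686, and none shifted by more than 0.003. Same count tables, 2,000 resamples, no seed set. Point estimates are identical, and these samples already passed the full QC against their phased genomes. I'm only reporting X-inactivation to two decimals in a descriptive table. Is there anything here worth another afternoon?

No, that is ordinary Monte Carlo variation. Without a seed, each run draws different resamples, and shifts of up to 0.003 are unsurprising with 2,000 of them. Your 0.684 and 0.686 happen to round to 0.68 and 0.69, but that changes nothing about the interpretation.

Set a seed, run it once more and use that output for the table, so the printed limits are reproducible. Note the seed and resample count in the methods, and you're done.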